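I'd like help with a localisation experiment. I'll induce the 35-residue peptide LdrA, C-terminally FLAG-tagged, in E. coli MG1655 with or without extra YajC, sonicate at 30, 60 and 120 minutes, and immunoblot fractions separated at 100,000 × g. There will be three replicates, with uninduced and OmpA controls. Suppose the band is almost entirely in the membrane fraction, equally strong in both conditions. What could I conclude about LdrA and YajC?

FLAG adds eight residues to a 35-residue peptide, so it could alter LdrA's activity, but you are measuring location and amount, which do not require an active peptide. Membrane association should be driven by LdrA's hydrophobic segment, and a charged, hydrophilic tag would tend to favour the soluble fraction, so it is unlikely to have created this result. Both conditions also carry the same tag.

With OmpA fractionating correctly and the uninduced lanes blank, you can conclude that tagged LdrA is predominantly membrane-associated, as expected for the native peptide, and that extra YajC does not detectably change its abundance or its partitioning into the membrane fraction between 30 and 120 minutes.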